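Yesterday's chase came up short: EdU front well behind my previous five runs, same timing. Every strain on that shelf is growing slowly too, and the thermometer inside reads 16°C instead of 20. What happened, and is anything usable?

Your incubator ran cold, which explains both observations: worms develop roughly 1.5 times faster at 20°C than at 16°C, and germline progression slows in the cold too. The strains are fine and the slides are usable for morphology, but exclude this run from your timing data. Don't rescale it, since the worms were probably also developmentally younger at labeling.

1. Confirm with a second thermometer in water on that shelf, and move the plates to a verified 20°C.
2. Check the setpoint, then other shelves. One cold shelf suggests an airflow problem, while a uniformly cold cabinet suggests the controller.
3. Flag other timed experiments since your last good run.
4. Repeat with your usual timing, using fresh L4s raised at 20°C, and leave a temperature logger beside them.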